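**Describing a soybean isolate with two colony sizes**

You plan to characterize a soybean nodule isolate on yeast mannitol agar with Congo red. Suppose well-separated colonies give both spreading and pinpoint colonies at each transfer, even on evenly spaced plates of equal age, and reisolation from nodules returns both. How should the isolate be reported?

**Suspect a mixture.** Two different bacteria can persist through single-colony transfers and soybean nodules. Further streaking that returns both therefore cannot establish dimorphism.

**Disperse a colony.** The following treatment has succeeded where routine purification did not, but whether it beats plain vortexing is untested.

1. Find a dilute concentration of buffered sodium deoxycholate that spares both types. Killing one mimics success.
2. Restreak part of a colony as a control. Divide the rest between the detergent solution and plain buffer.
3. Vortex for five minutes at maximum speed, dilution-plate, and incubate for at least seven days.
4. Subculture several colonies of each size and compare BOX-PCR fingerprints.

**Act on the outcome.**

- If a type disappears only with detergent, repeat at a lower concentration.
- If picks still yield both, report two colony types with purity unresolved.
- If stable types share a fingerprint, regard them as probable variants of one strain.
- If stable types show clear, reproducible fingerprint differences, identify them separately and redo earlier measurements on each.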